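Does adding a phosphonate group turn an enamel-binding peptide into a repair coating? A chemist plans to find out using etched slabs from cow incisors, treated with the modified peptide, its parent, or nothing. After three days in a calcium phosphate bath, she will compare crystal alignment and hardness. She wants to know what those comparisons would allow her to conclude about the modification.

Begin with how a difference between her slabs would arise. The peptide must be able to organize mineral, and the bath must allow that ability to show. Finding no difference therefore counts against the peptide only if the bath is suitable.

She cannot assume that it is. Two related coatings order new mineral on bovine enamel in artificial saliva, yet leave it disordered after three days in supersaturated buffer. This contrast is established, although its mechanism and its reach to other peptides are not.

It follows that she should use the medium where success is known to be visible. She should coat with 25 µM preassembled peptide for 12 hours, then give all three groups six days in commercial artificial saliva at 37 °C, with daily replacement. Cross-sectional electron microscopy and nanoindentation, referenced to etched-only and sound enamel, will show whether repair occurred.

A failure could still reflect her setup, so a known effective coating should run alongside. If only that coating succeeds, she should reject her peptide for these conditions. If the modified peptide builds an ordered, hard layer and the parent and bare controls do not, she should pursue it.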